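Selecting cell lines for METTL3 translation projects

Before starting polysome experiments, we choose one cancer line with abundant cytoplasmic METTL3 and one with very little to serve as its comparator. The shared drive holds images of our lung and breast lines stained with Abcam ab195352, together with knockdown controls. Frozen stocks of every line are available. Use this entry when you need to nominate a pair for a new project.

1. Do not rank lines from the archived images. Staining with ab195352 reveals nuclear METTL3 but little of the cytoplasmic protein, so your supposedly low line could contain plenty. Knockdown controls cannot flag that omission.
2. Stain fresh cultures with Proteintech 15073-1-AP. This step matters most, because it makes both pools visible.
3. Titrate against depleted cells of each line. Otherwise, diffuse background may earn a line a falsely high rank.
4. Blot nuclear and cytoplasmic fractions alongside purity markers. Our antibody preference relies on one laboratory's observations, so every cell type and lot needs checking. You may use ab195352 here, as it recognizes both pools once denatured.
5. Confirm staining in a culture whose clean cytoplasmic fraction contains METTL3. Where possible, also compare anti-tag and anti-METTL3 signals in depleted cells expressing tagged protein. This tests sensitivity under our fixation.
6. Choose the pair by background-subtracted cytoplasmic intensity, provided the blots agree on which is higher. Record nuclear intensity too, since a ratio alone hides abundance. Without the Proteintech antibody, choose from the fraction blots.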